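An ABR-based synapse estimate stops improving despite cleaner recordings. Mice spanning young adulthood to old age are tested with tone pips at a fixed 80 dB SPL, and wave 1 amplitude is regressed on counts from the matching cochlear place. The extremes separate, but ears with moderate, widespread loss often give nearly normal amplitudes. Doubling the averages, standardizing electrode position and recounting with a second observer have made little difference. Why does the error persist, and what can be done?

The remaining error is probably built into the 80 dB measurement, since you've already reduced the main sources of random error. With widespread loss in aging mice, wave 1 tends to track counts better near 60 dB SPL, even when outer hair cell function varies. The reason is unsettled, but a loud pip excites many fibers outside the counted place, and that recruitment may partly mask moderate loss. Wave 1 also depends mostly on synchronous fibers with high spontaneous rates, so losing those with low rates changes it little.

I'd change the predictor to amplitude at 60 dB first, from saved threshold runs if possible. Confirm that it's measurable in your worst ears, adding averages before raising the level. Treat 60 as a starting point: use level series in 5 to 10 dB steps to compare it with 70 and 80 dB and with amplitudes 20 to 30 dB above threshold. Growth slopes are unlikely to help with broad loss. If the moderate losses separate at lower levels and converge at 80 dB, level is the likely culprit. If residuals track DPOAEs or thresholds, add those as covariates, though expect little gain.

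If neither helps, add an envelope following response with rectangular modulation near 1 kHz, adjusted for DPOAEs, though it predicts about as well as a good 60 dB wave 1. Validate on animals held out from both level selection and fitting, keeping both ears together, and judge error within the middle range, because the extremes flatter the correlation. Check that the model beats age alone, too. If it still misses the middle, use it for group comparisons and rely on histology for individual ears.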